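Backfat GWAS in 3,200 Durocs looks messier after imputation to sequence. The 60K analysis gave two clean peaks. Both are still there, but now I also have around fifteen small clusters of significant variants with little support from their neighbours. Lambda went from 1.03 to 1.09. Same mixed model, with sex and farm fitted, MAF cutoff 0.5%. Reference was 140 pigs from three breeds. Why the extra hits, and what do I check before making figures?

Most of the extra hits are probably poorly imputed rare variants. At 0.5% MAF you have only about 32 copies of an allele, possibly inferred from one or two reference pigs of another breed. Real signals in Durocs usually have plenty of supporting neighbours because LD is long.

Start by listing MAF, imputation R2 and the number of Duroc reference carriers for each lead variant. Then rerun on dosages with R2 of at least 0.8 and MAF of at least 2%. I'd expect most clusters to vanish while your two peaks remain. Software R2 can be optimistic with small references, so also mask some sequenced Durocs down to 60K, impute them with their own sequence left out, and check accuracy by MAF.

Next, check the threshold. If you kept the 60K cutoff, it is too lenient for millions of tests. Use 5e-8, or a threshold based on the effective number of independent tests.

The third possibility is that rare alleles are tagging a family, a batch or a few extreme animals. See whether carriers share a sire or test group, inspect their residuals, and add batch and weight at measurement if backfat isn't already adjusted for them. Keep the relationship matrix built from chip SNPs. A lambda of 1.09 isn't alarming for a polygenic trait, but calculate it by MAF and R2 bin. Inflation concentrated in the low bins implicates those variants, while a rise throughout suggests looking at the model.

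For any survivors, condition on the two main lead variants. A hit that disappears is echoing a known QTL, and is probably misplaced if it lies on another chromosome. Check depth and mapping quality in the reference at the rest, and call them provisional until directly genotyped or replicated.

For the figures, show the 60K and filtered sequence results on matching axes, state the filters, and colour regional plots by LD with the lead variant. Put the unfiltered scan in the supplement.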